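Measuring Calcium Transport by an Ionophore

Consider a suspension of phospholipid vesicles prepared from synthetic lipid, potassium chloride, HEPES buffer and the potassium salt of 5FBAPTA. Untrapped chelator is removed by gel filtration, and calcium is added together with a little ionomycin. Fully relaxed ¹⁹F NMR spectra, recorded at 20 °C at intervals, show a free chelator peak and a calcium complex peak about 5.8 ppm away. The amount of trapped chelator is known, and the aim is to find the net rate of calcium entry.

Integrate the two peaks and use their areas directly. With F as the free area and B as the calcium-bound area, the occupied fraction is B/(F + B). Multiplying this by the trapped chelator concentration gives chelated calcium, and the slope of that quantity against time gives net entry. Use the early points, while free chelator is still plentiful.

This calculation does fall short in red blood cells. There, something like a third of the calcium complex seems to associate with protein, probably hemoglobin, and its resonance vanishes into the baseline at 20 °C. Such cells must be washed, lysed and examined at 37 °C, so that a broad signal around 7.3 ppm can be added to the bound pool.

That loss requires protein, however, and these vesicles are made only of lipid, salt, buffer and chelator. Ionomycin is itself a small molecule. The two resonances therefore represent the whole chelator pool, and their sum should remain steady as calcium enters. There is no reason to rupture or warm the vesicles, and adding an allowance for hidden calcium would overstate transport.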